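Seeing control fly larvae respond weakly to a pheromone, a hasty reader would call it a poor attractant. But in neuron-silencing experiments those controls often express an inactivated tetanus toxin, which can dull the behaviour itself, possibly through indirect toxicity. Larvae expressing no toxin are needed to show the normal response.

The difficulty can arise in any field. If the control has already travelled partway towards the expected result, the remaining distance understates the effect.

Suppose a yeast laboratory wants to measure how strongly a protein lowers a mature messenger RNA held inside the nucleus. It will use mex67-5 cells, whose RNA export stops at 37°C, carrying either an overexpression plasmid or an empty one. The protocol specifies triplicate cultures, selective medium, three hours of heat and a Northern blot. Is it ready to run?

The empty plasmid looks as innocent as the inactivated toxin, but the cells carrying it have had their export shut down. If that alone depletes the message, a powerful repressor could be written off. An unheated culture would expose the loss, much as toxin-free larvae do, but here the missing signal must also be recovered.

Stranded messages can be destroyed by the nuclear exosome, an RNA-degrading complex. Laboratories have had mixed results, so the team should first check whether deleting its nuclease Rrp6 raises the target in blocked control cells. If it does, the experiment belongs in mex67-5 rrp6Δ. The timing needs changing too, since three hot hours can deplete a spliced transcript even in rrp6Δ alone. A pilot spanning 15 to 120 minutes should locate the earliest harvest when old cytoplasmic RNA has largely disappeared and the control has enough spliced message to reveal a severalfold fall.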